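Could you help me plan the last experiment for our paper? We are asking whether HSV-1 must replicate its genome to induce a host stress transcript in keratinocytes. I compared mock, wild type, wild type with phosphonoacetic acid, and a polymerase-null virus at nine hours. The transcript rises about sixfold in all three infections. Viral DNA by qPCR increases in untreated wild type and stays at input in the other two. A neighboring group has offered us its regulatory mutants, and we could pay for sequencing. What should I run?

Your present design answers the question. Polymerase blocks become hard to interpret when they abolish a response, because they reduce total viral RNA as well as stopping DNA synthesis. In that event you would want a nonreplicating but strongly transcribing virus, such as an ICP4 mutant, and viral RNA measurements normalized to spike-ins. Your transcript, however, rises under both blocks, and your qPCR shows that both worked. There is no lost response to explain, so you can skip the extra mutants and the sequencing.

Finish in the ordinary way. Complete your biological replicates with the same four conditions, and include uninfected cells given the drug alone. In each replicate, compare viral DNA at harvest with the input level. Confirm the transcript's increase with a second assay, such as a northern blot, and plot induction next to genome amplification.

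You can then write that induction does not require viral genome replication in these keratinocytes at nine hours. Whether entry or an expressed viral product triggers it is a separate question that this claim does not depend on.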